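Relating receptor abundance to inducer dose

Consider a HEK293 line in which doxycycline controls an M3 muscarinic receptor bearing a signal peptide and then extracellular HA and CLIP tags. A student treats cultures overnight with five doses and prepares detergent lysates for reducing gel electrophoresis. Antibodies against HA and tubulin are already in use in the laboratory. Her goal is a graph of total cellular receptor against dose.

The customary anti-HA blot can mislead, because it may miss the predominant mature, N-glycosylated receptor even after denaturation. Probe instead with anti-SNAP antiserum that recognizes CLIP. Include parental cells to exclude nonspecific bands, and a culture given about 6 µM tunicamycin throughout induction, in which a faster band replaces the mature one. After subtracting background, plot (mature + immature) / tubulin. Evidence for the failure is limited to one construct and one antibody, so anti-HA remains acceptable if both reagents give matching patterns on identical lysates.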